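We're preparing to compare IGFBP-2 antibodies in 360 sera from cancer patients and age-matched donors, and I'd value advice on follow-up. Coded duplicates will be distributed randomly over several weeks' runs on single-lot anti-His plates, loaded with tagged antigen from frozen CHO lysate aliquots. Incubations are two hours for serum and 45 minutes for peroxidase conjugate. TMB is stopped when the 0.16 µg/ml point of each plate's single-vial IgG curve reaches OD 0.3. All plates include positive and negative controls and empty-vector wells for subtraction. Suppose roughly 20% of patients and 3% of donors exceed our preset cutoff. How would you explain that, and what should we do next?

A false difference with normal-looking controls would require something that tracks patient status and escapes subtraction. Variation between runs is one candidate, since the IgG curve standardises colour development but does not measure antigen capture. However, single-lot plates and frozen aliquots limit that variation, positive controls monitor it, and random allocation spreads the remainder over both groups. Drift could move borderline sera across the cutoff, but is very unlikely to produce 20% against 3%.

A less visible step is the identity of what the serum IgG binds. Antibodies against the capture reagent, plastic or CHO proteins should largely register in the empty-vector wells and be subtracted. Reactivity against the tag or a protein carried along with IGFBP-2 would survive. To explain the result, though, it would have to occur in about one in six patients while rarely affecting donors, which is less plausible than recognition of an antigen that tumours often overexpress.

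The likeliest explanation is therefore a real excess of IGFBP-2-reactive IgG in a subset of patients, with the 3% of donors representing the normal tail or occasional natural autoreactivity. The comparison can proceed as designed. Next, positive sera and a sample of negatives should be retested by titration, with specificity confirmed by competition with purified untagged IGFBP-2 and comparison against an unrelated His-tagged protein. The same cutoff should then be tested in an independent cohort including benign disease and early, untreated cancers. At roughly 20% sensitivity and 97% specificity, the marker would be a candidate for a panel, but insufficient for screening alone.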